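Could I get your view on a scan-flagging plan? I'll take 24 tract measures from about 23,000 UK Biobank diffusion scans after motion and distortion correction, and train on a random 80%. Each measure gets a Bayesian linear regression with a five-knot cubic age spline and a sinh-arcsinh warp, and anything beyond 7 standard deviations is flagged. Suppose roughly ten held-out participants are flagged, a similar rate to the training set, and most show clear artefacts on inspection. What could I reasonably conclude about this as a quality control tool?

The spline tracks how each measure changes with age, and the warp absorbs skew and heavy tails so that the residuals are roughly Gaussian. A score beyond 7 then means a value far outside what the model expects at that age, which ordinary sampling variation would essentially never produce.

My first thought is that the training set contains faulty scans too, so could they stretch the range they are judged against? Ten flags among 4,600 held-out people is about 0.2%, implying roughly 40 among the 18,400 used for fitting. That is very little weight against a smooth five-knot curve. The spread is more sensitive, but even if all 40 sat ten standard deviations out on the same measure, they would widen an unwarped standard deviation by only about 10%. They are probably scattered across measures, and although the warp may bend somewhat to accommodate them, that also pulls extreme scores inward. A few borderline scans might slip under the threshold, but it wouldn't make good scans look grossly abnormal. And you would have seen the artefacts in the flagged images yourself, so this doesn't change my reading.

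I'd conclude that you have a useful screen for gross errors that survive motion and distortion correction. It reduces thousands of scans to a handful for review, most of those are real problems, and the similar flag rates suggest that it behaves consistently on unseen participants from this cohort.

With ten cases, I'd report the actual count confirmed, since a percentage would be imprecise. The claim concerns the yield among flagged scans, and doesn't say what fraction of all artefacts you catch. Use the flags to prompt inspection before exclusion, as the remaining few may be real anatomical abnormalities.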